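The purpose of a DLL3 stain is to find a drug's target on lung cancer cells. I read that an antibody to this protein's internal tail can show nothing even when a drug against its exterior works. Altered splicing possibly explains it.

Likewise, a standard antibody marks fly germ cells through one species' Vasa protein. Young germ cells in hybrids may display only the other species' version, and get scored as lost. Both negatives concern one recognition site, yet get applied to something larger.

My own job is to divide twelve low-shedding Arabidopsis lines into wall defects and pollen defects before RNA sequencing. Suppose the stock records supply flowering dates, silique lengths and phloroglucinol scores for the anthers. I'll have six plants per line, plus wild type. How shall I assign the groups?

Those scores are tempting, but they too hang on one chemical feature, whose loss mimics loss of the whole. Coniferaldehyde residues are my antibody site, and lignin my protein. Sorting by colour could put pollen mutants in the wall group and blur the expression contrast.

Nearly unstained anthers can have normal opening and retained lignin autofluorescence, probably from altered composition, while abortion accounts for the missing pollen. I can't say how many lines might behave so. Swapping detectors, as with the antibodies, still wouldn't tell me what opens. I'll section stages 11 to 13 and Alexander-stain undissected anthers from at least three plants each. Shut or delayed anthers with pollen inside become wall candidates, to be checked by autofluorescence. Normally opening ones with collapsed grains go in the pollen group.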